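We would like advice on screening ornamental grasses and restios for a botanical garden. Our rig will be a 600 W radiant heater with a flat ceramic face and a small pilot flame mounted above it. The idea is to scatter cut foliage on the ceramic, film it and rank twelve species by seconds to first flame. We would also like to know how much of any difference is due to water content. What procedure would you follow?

A quick run could make all twelve species look equally easy to ignite, or rank them by how fast you scattered them. On a 500 W epiradiator, grass leaves flame the instant they reach the disc. This is an informal finding, and excessive heating is only the likely cause, but your rig may behave similarly.

Holding the leaves above the surface solves the problem for South African grasses on that instrument, giving delays of about one to four seconds that vary among species. Its success with restios, your heater or a pilot flame is not established, so use it as your starting design and check it.

1. Prepare foliage from each plant in two ways. Keep some sealed and test it within 48 hours, and dry the rest at 70 °C for 48 hours or longer.
2. Cut it into 2-cm lengths and weigh 0.2 g portions, since lighter ones may never catch.
3. Secure 2-mm wire mesh 1 cm above the ceramic. Aim for a thermocouple reading of 370–400 °C on the empty mesh and an upward airflow of 0.1 m/s. Keep the pilot in a fixed position, clear of the foliage.
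4. Film at 25 frames per second. Count frames from placement until the sample first flames, and divide by 25.
5. Before screening, burn about five portions each of your driest and wettest material on the bare ceramic, and the same on the mesh. Note how long placement takes.
6. Accept the bare ceramic if its delays are repeatable and clearly exceed placement time. If foliage lights on touching it, adopt the mesh, confirming that the mesh delays meet the same standard.
7. Test every species in that one arrangement, and subtract each plant's dry delay from its fresh delay to estimate the effect of water.

Give the garden the result as a ranking of ignition delay in cut foliage, and assess whole plants separately for any planting advice.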